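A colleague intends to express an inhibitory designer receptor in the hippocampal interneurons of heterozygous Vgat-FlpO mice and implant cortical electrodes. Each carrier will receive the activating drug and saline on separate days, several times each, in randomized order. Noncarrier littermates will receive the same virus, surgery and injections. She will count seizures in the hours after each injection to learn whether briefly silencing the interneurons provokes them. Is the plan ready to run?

Yes, it is. The concern with this line is that, in an affected colony, around half of carriers have spontaneous seizures after virus injection and implantation. That misleads an investigator who ablates interneurons, records only afterward, and attributes all the epilepsy to the lesion.

Here, every carrier also has saline sessions. Whatever produces background seizures operates on saline days as well as drug days, so each animal's own comparison accounts for it. The noncarriers only have to show what the drug does without the receptor, and they are suitable for that job. She can follow the ordinary procedure.

1. Allow the usual time for surgical recovery and receptor expression, keeping it equal for both genotypes.
2. Draw up the randomized session order in advance, so that drift over time does not favor either treatment. Leave enough time between sessions for the drug and its effects to wear off.
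3. Inject at a consistent time of day, with matching volumes and handling, and record video-EEG for the same fixed period each time.
4. Have someone blind to genotype and treatment score the recordings using a seizure definition agreed beforehand.
5. For each mouse, subtract the mean seizure rate on saline from the mean rate on drug. Treat the mouse as the unit of analysis.
6. Compare those differences between carriers and noncarriers. A similar rise in both would point to an effect of the drug itself.
7. Confirm by histology that the receptor is expressed in the intended region in carriers and is absent from noncarriers.

She needs neither a separate week of preliminary recording nor an additional group of untreated carriers. Approve the plan as written, and if the drug raises seizure rates above saline only in carriers, conclude that acute silencing provokes seizures.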